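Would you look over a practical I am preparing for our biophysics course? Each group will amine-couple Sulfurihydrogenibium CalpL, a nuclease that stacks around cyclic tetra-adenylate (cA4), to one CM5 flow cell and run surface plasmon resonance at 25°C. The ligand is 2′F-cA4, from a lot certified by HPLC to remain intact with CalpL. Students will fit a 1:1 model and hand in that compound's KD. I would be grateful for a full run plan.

The usual approach is one surface and a 1:1 fit, and its weakness is the assumption that the ligand stays chemically unchanged. That fails for native cA4 on densely coupled CalpL. Neighbouring molecules assemble and cleave it, product release passes for dissociation, and binding looks about 50-fold weaker.

Your students, though, are measuring 2′F-cA4 for its own KD. Fluorine replaces the 2′-hydroxyl needed for cleavage, and this compound's KD with CalpL is independent of surface density. One surface per group is therefore right. Give them these steps.

1. Equilibrate the chip in running buffer at 25°C, and assign one flow cell to protein and another to the reference.
2. Activate the protein cell with NHS/EDC and inject CalpL in pH 5 acetate. A concentration of 500 nM is a reasonable choice for a clear signal from this small ligand.
3. Block with 1 M ethanolamine, pH 8, for 7 min. Activate and block the reference cell in the same way, without protein.
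4. Prepare 189 nM 2′F-cA4 in running buffer and make seven successive threefold dilutions, giving eight concentrations.
5. Run a buffer-only cycle as the blank, with the same timings as the ligand cycle.
6. Inject the ligand from lowest to highest concentration in single-cycle mode at 30 μl/min, with 120 s associations and a 600 s dissociation.
7. Subtract the reference cell response and then the blank cycle.
8. Fit the corrected trace to a 1:1 model to obtain the association rate constant ka and the dissociation rate constant kd.

Have each group calculate kd/ka from its single surface and hand that in as the KD of CalpL for 2′F-cA4.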